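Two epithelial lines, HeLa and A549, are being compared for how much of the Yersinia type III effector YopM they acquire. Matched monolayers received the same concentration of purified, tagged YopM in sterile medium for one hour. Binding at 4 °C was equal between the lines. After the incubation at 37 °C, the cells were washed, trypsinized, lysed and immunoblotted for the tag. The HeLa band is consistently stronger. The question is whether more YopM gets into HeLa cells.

Start from what can produce the band. Trypsin removes exposed protein, so the surviving signal has three possible sources:

Band = effector that entered from outside + effector supplied by internalized bacteria + surface effector that escaped digestion.

In an infection, the second term can decide the comparison. Lines that bind bacteria equally can engulf severalfold different numbers, and trypsin spares whatever those bacteria contain or secrete. Internal and external bacteria must then be counted separately before the band can be interpreted.

Here the cells received purified protein in sterile medium. With no bacteria present, the second term is zero and there is nothing to count. Ordinary controls handle the third term, leaving the first, which is the quantity wanted. The usual analysis follows.

1. Trypsinize cells of each line that were exposed to YopM only at 4 °C. Their bands should all but disappear, showing that the digestion clears the surface.
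2. Stop the trypsin and wash before lysis, so that it cannot digest protein released from the cells. Confirm by dye exclusion that both lines stayed intact.
3. Load equal cell equivalents on one gel, with untreated cells as blanks and a dilution series to establish the linear range.
4. Subtract each line's digested cold control from its 37 °C signal, and check for even transfer with a total protein stain.
5. Divide the corrected HeLa signal by the corrected A549 signal within each independent experiment, and report the ratio with its spread.

If the ratio stays above one, conclude that HeLa cells accumulate more intracellular YopM in an hour. As with any whole-cell lysate, that amount includes protein in endosomes and reflects both entry and breakdown. The straightforward reading of the stronger band stands.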